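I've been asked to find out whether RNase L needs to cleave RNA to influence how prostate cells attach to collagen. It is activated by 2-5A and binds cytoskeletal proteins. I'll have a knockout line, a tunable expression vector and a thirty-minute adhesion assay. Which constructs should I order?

Incomplete depletion needn't trouble me, since the line is a knockout.

The difficulty is subtracting one function from a molecule that has several. They rest on common structure, so I may remove more than I intend. Antibody mappers meet this when they restore a sugar on HIV's envelope to mask one site and inadvertently block its neighbour too.

My equivalent would be nuclease-dead R667A. If it also disturbed cytoskeletal contacts, I could wrongly decide that adhesion depends on cleavage. It fails to restrain migration even though inactive Y312A does so fully. Whether adhesion behaves similarly is open.

I'll therefore inactivate the enzyme in unrelated ways. Alongside wild type, I'll order R667A for the active site, Y312A for a single activator contact, and residues 1–335 to omit the nuclease altogether. I'll match their levels and compare adhesion with ribosomal RNA cleavage after 2-5A transfection, looking for any variant that rescues without cutting.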